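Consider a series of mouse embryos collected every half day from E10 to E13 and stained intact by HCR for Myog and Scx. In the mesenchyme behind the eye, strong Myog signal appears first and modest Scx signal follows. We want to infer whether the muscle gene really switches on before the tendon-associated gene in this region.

Suppose a transcript accumulates at rate r from time t₀, and the preparation reveals a fraction f. Signal reaches threshold T at t = t₀ + T/(fr). Slow accumulation and poor detection therefore add delay, potentially manufacturing an order. Since f is local, bright ribs cannot establish it behind the eye, and extra probe need not restore it.

Whole mounts can have low f in facial mesenchyme, so change the preparation. Section unfixed frozen heads serially, fix on the slide, and perform HCR for both genes. Step backward until each matches no-probe controls, and compare their earliest reproducibly positive stages.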